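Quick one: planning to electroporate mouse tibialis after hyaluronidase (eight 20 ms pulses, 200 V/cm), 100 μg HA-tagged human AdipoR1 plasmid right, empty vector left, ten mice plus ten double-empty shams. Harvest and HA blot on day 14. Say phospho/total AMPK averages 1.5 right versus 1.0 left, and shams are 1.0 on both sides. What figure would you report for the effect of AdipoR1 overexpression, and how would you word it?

Let's put the timescales side by side first, because electroporation injures muscle and stress activates AMPK. Roughly, membranes reseal within minutes, the energy disturbance settles over hours to days, and inflammation largely subsides over one to two weeks. Plasmid expression in muscle lasts for weeks, so on day 14 we should have plenty of receptor and little acute stress. Some regeneration will remain, but the left leg had the same pulses and DNA load, and the shams show no side bias.

Next we ask whether the extra receptor could run short of ligand. Mouse plasma carries roughly 10 μg/mL of adiponectin, or a few hundred nanomolar in subunits, continuously supplied to a muscle weighing only about 50 mg. Depletion is implausible. The left legs also match the shams, so we see no sign of a systemic effect.

Could the human receptor shift the mouse's own AdipoR1 or AdipoR2? It could, and the HA blot wouldn't show it. But a strong plasmid promoter typically gives severalfold expression or more in transfected fibres, and any compensation would probably be smaller and downward, trimming our effect. To explain the rise, the native receptors would need substantial induction, which we have no reason to expect. Even that would be a consequence of expressing the construct.

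So we report 1.5-fold, or a 50% increase, with the confidence interval from the ten pairs. Provided the HA blot confirms expression, we could write: "Electrotransfer of HA-tagged human AdipoR1 increased the phospho/total AMPK ratio in tibialis muscle by about 50% relative to the contralateral empty-vector muscle at day 14 (n = 10), with no difference between legs in double-empty controls." We leave that as a whole-muscle figure, without scaling it up for untransfected fibres.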